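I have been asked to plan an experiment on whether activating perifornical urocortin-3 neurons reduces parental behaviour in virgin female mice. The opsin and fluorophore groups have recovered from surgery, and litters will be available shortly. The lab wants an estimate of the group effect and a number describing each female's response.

I should have the laser on the very first time each female meets a pup. A baseline would also be a parenting lesson, and one unstimulated first encounter can leave her parental despite later stimulation. That also rules out familiarisation, screening for retrievers and counterbalancing, which would give half my females that lesson.

I will habituate them to the room and tether without pups, then run ON, OFF, ON a day apart, with the same order and light in controls. For each home-cage test, I will put two pups aged one to four days opposite the nest, allow five minutes from first snout contact and remove them promptly. A bite ends the test immediately.

I need pups retrieved, retrieval latency, time in the nest with pups and investigation bout length. Non-retrievers stay in with censored latencies. My test is the group-by-session interaction, because controls should improve while stimulated females worsen in session three. A dull first day is no reason to quit.

For each female, I will take d = OFF − second ON, separately for fraction retrieved and fraction of time in the nest with pups. Then z = (d − mean control d) / s corrects for practice, where s is the pooled within-group standard deviation of d. The average of the two z values rises with suppression.

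That score is noisy and unvalidated. Before calling it a trait, I want greater spread among stimulated females than controls, and agreement with latency changes. I must also confirm that controls improve and that locomotion, expression and fibre placement do not explain it. Comparing groups during OFF will help reveal lingering suppression, which would shrink the scores.

Evidence for the order effect is slim, so I will pilot both orders if I have spare females. My design cannot separate acute from cumulative stimulation effects, and I will say so.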